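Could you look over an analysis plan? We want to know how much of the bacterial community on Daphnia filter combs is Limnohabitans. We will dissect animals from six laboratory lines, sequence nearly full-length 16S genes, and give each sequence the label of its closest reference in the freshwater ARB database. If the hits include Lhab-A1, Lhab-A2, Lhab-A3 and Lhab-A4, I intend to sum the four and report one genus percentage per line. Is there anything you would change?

Sum only Lhab-A1 and Lhab-A3 as Limnohabitans to begin with, and report Lhab-A2 and Lhab-A4 as Comamonadaceae with their tribe labels. Although a tribe is meant to sit below genus level, Lhab-A2 holds two separate lineages. LimD is inside Limnohabitans, while GKS16 is related to Polaromonas. Even a perfect match therefore leaves the genus open, and your sum would absorb any GKS16 on the combs. This is known for one version of that database and may or may not apply to later ones, so record which you use.

Since your question is about the genus, a workable way to sort the Lhab-A2 sequences is to place them among named relatives.

1. Collect the Lhab-A2 references. Include clones FukuN55 and PIB-25 to mark LimD, which is defined only by environmental sequences, and clones GKS16 and JEG.e1 to mark GKS16.
2. Add named members of Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. A tree cannot reveal kinship with a genus you left out.
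3. Realign all these references together with your Daphnia sequences, for example in MAFFT, instead of relying on ARB's built-in aligner. Do not skip this step, because bootstrapping or changing the tree algorithm does not test the alignment underneath.
4. Check the outcome by building one bootstrapped tree from the new alignment. See whether each sequence joins LimD or GKS16, and treat weakly supported ones as undecided.
5. Look for corroboration at the R-BT065 and Rho-BAL47 probe sites, where your sequences cover them. LimD has both targets and GKS16 has neither. A missing R-BT065 target alone does not rule out Limnohabitans, whose LimA lineage also lacks it.

Lhab-A4 stays outside the total, since its membership remains unresolved even after realignment. For each Daphnia line, add together Lhab-A1, Lhab-A3 and the Lhab-A2 sequences that join LimD with good support, and divide by all bacterial sequences from that line.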